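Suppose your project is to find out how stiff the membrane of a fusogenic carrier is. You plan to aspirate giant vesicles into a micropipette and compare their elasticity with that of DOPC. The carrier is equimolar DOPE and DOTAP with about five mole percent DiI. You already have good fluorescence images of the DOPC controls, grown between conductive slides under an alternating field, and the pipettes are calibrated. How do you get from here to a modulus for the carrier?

Everything depends on having a single bilayer to pull on, and for this carrier that means electroforming near 3 °C.

You have learned to swell lipids above their melting temperature. That makes them fluid, but the layers must also be free to part. DOPE/DOTAP by itself is lamellar from 4 to 60 °C. Add this much aromatic dye and, although it is still lamellar at 4 °C, bridges can appear by 20 °C. At body temperature there are many, along with inverted micellar structures. If you blame the charge and merely add plasma cleaning and a stronger field, expect a few multivesicular objects. Aspirating those tells you nothing reliable about one bilayer.

So, first, spread about 15 microliters of lipid, at 1 milligram per milliliter in chloroform, on ITO slides cleaned in nitrogen plasma. Dry them under vacuum for 15 minutes.

Second, close the chamber around a 1 millimeter spacer and fill it with 150 millimolar sucrose.

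Third, and this decides the outcome, hold it at 3 °C, within one degree, for three hours under the field.

Fourth, work upward from your DOPC amplitude, always in the cold. Record diameters too, because colder swelling with stronger, faster fields can give smaller vesicles.

Fifth, treat the observation glass with avidin at 1 milligram per milliliter for ten minutes and rinse, to limit sticking.

Sixth, transfer into glucose of equal osmolarity, wait half an hour at 20 °C, and accept only vesicles that sink. If none do, verify how cold the chamber really was.

Now you can aspirate at room temperature. Keep vesicles with fluid patches about twice as bright as their surroundings, or with no visible flicker. Both occur in good preparations, and discarding them could bias your modulus.

Remember that the cooling is empirical and its structural explanation is an inference. If you change the composition, swell it both cold and at room temperature with everything else fixed.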